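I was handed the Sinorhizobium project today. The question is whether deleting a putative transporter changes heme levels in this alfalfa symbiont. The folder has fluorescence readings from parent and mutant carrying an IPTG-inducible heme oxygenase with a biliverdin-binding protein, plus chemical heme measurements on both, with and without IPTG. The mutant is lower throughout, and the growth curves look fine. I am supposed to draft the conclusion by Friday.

I nearly wrote "the deletion lowers heme." But which of these cells lacked the sensor? None did. It makes its signal by breaking down heme, and a leaky promoter could supply enough enzyme to unsettle one genotype more than the other. Healthy growth doesn't exclude that, and the chemistry sampled the same strains. My sentence was unjustified, and even its direction could be wrong.

So I need plasmid-free parent and mutant, grown alongside the plus- and minus-IPTG sensor cultures with identical medium, heme supply and harvest time. I'll normalize chemical heme to biomass and take R = mutant/parent. The plasmid-free R answers our question. Then I'll put a confidence interval on log(R with sensor) − log(R without), using separate cultures, to see whether it departs from zero.

I want hemochrome and porphyrin fluorescence, minus its unheated blank, to agree before I believe the answer. Too little is known to guess the odds of a flip in this organism. Friday's draft will say only that heme is lower in the mutant when both strains carry the sensor.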